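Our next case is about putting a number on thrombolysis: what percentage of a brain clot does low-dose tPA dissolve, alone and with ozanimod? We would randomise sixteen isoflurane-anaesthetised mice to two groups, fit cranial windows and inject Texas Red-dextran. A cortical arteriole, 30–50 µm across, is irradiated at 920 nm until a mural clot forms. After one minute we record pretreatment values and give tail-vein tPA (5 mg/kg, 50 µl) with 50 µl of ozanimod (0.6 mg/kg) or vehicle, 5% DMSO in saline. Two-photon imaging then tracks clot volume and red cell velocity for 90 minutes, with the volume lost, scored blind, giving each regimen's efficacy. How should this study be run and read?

I picture the clot at one minute old: a loose, platelet-rich mass on an injured wall, with arteriolar blood still rushing past. It is recruiting platelets, shedding its outer layers and beginning to contract. Over the next 90 minutes it meets continued shear and the mouse's own plasminogen activators. Fragmentation and contraction both shrink its outline against the dextran, just as lysis would. Could that be negligible? It would need to be small beside the drug effect, yet fresh mural clots can lose much of their volume unaided. Both groups receive tPA, so I cannot separate these losses.

The clot also meets DMSO, but only 2.5 µl in roughly 2 ml of blood, soon diluted into body water and presumably matched between groups. I doubt that matters.

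So I would expect volume lost to overstate what either regimen dissolves. The two groups can show what ozanimod adds to tPA, but cannot give either absolute percentage. I would randomise a third group to both vehicles without tPA, adding ozanimod alone if synergy is of interest. I would confirm a stable baseline before dosing, keep temperature and imaging power constant, and score abrupt embolisation separately. Efficacy is then the loss beyond the vehicle group's at matched times, supported by red cell velocity.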